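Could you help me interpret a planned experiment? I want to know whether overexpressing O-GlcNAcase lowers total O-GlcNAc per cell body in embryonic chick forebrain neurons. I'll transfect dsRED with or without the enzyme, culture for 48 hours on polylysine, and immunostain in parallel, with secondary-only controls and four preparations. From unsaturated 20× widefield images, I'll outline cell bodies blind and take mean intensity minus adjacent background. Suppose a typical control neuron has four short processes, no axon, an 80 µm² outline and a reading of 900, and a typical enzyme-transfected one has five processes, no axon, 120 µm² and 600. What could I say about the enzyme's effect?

Your question concerns the total per cell body, while mean intensity measures signal per unit area, so it helps to put both side by side. The control gives 80 × 900 = 72,000 intensity units × µm², and the enzyme-transfected neuron gives 120 × 600 = 72,000. The mean falls by a third, but a 1.5-fold larger outline is exactly what would produce that fall with no loss of stain.

Such spreading is physically reasonable. A cell body of roughly 500 µm³ would average about 6 µm thick over 80 µm² and about 4 µm thick over 120 µm². Widefield imaging at 20× collects light from essentially that whole depth, including out-of-focus light, so a flatter cell looks dimmer. Blinding, secondary-only controls and background subtraction don't correct for this. The cell could instead have grown in volume and lowered its O-GlcNAc concentration, but outlines can't distinguish growth from flattening.

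Could blur be hiding a real difference in totals? Some light falls outside each outline, slightly more for the smaller, thicker cell. With bodies about 10 to 12 µm across and blur of roughly a micrometre, I'd expect the difference in that loss to be several percent, far short of a third.

On these numbers, you could say that enzyme-transfected neurons have a 50% larger projected cell body area and lower mean staining, with no detectable change in total O-GlcNAc signal per cell body. You couldn't say that the enzyme lowered the total. Calculate background-corrected integrated intensity for each cell, using slightly generous outlines, and compare it across preparations alongside area. An unchanged total doesn't prove that the enzyme is inactive, so confirm its expression, and use confocal stacks with a volume marker if you also want to know about concentration.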